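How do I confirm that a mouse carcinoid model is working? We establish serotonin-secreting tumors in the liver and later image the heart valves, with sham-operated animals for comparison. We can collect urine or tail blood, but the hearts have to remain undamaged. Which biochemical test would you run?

Run serotonin itself on 24-hour urine. The clinical favorite, 5-HIAA, can look normal in mice whose right heart valves are already thickening, and tail blood can miss the excess too.

House the mice singly in metabolic cages, freeze the urine promptly, and assay unconjugated serotonin by HPLC with electrochemical detection. Measure creatinine as well, then compare ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] with your shams. Experience varies between labs, so try both markers initially and see which follows valve volume. Don't abandon the model over flat 5-HIAA.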